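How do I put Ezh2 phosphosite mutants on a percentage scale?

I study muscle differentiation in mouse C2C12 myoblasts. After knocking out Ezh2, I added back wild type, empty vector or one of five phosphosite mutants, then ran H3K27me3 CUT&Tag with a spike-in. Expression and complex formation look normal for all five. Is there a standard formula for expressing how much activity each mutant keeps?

Use 100 × (mutant − dead)/(wild type − dead) within each replicate. Here "dead" is the signal from a parallel rescue with an inactive active-site mutant, so you will need to add that arm and verify its expression and assembly.

Empty vector is a risky zero because EZH1 can accumulate without EZH2, then drop once even inactive EZH2 is restored. You would subtract methylation your mutants never had and underrate them. This is not established in myoblasts, so blot EZH1 and compare both baselines. If they agree, use either.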